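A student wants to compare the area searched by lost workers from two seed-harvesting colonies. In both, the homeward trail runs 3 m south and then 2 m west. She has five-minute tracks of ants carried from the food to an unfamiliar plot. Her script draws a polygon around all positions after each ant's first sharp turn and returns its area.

**1. What could distort these areas?**

The first turn may be a change from the southward leg to the westward one, which can happen without trail odour or known landmarks. The polygon would then include directed travel, inflating the area and shifting its centre. A difference in route following could pass for a difference in searching.

**2. How should she choose where each polygon's data begin?**

She should divide tracks at turns over 60° held for at least 20 cm. For each successive segment within each colony, she calculates Rayleigh's Z = nr² from the number of ants, n, and their mean resultant length, r. A significantly directed second segment whose 95% confidence interval includes west supports retracing. Polygons should begin where headings become scattered, although with few ants a real direction can be missed.

**3. Would a turn after only 1.5 m rule out retracing?**

It would not. Ants may switch at roughly 40–80% of the distance to the bend, so bearing decides. The evidence comes from one species, which is another reason to check her own colonies separately.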